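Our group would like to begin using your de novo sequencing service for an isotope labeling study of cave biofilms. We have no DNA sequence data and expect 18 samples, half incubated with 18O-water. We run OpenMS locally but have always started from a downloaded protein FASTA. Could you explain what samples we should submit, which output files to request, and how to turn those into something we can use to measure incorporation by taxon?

Submit all 18 samples for LC-MS/MS, with de novo sequencing on the nine unlabeled controls only, since heavy labeling disrupts sequencing. Match controls by site and incubation time. Aim for roughly 20–50 µg protein each, shipped on dry ice, and confirm amounts before collecting.

Request raw files, centroided mzML for every run, scored de novo results (mzTab or CSV), and a peptide FASTA.

Filter strictly before searching (start above 0.99 for Casanovo), since wrong same-mass variants can outscore true peptides and still pass FDR control. Keep peptides of at least seven residues, strip modifications, deduplicate, and add contaminants and decoys. This replaces your downloaded FASTA. Search all runs in OpenMS without further cleavage at 1% FDR, then run MetaProSIP set to 18O, using aligned control identifications to recover heavily labeled peptides.

Assign taxa in Unipept with I and L equated, and report median incorporation for taxa with at least three peptides. Pilot one pair first. Diverse biofilms may need a different cutoff, so search at several and compare replicated labeled peptides from plausible taxa.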